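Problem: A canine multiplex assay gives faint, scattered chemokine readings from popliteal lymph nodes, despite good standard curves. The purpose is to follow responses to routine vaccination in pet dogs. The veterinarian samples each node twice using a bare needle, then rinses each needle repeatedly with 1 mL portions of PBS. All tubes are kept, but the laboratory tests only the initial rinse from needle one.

Try the initial rinse from needle two, unpooled, even when it is blood-tinged. An opening puncture may collect too little protein to remain detectable after rinsing, while the next tends to be richer and steadier. Judge contamination against the same dog's blood, loaded into an identical needle, expelled with 1 mL of PBS, and processed alike. This advice comes from limited human evidence, so confirm it in dogs: compare both needles' initial rinses for abundance, agreement between animals, and analytes undetected in the blood control, using one detection rule.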